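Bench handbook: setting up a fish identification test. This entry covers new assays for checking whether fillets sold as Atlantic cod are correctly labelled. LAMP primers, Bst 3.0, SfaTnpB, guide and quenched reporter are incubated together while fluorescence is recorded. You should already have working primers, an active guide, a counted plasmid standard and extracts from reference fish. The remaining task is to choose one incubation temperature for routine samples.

1. Scan downward from the nuclease's own limit. Run the full reaction at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 target copies and a no-template control for each. This step matters most, because the customary 50–65 °C range can miss the optimum entirely. SfaTnpB functions alone at 55 °C, yet the combined assay can fail there. Whether heat inactivation or excess amplicon is responsible remains unsettled.

2. Score reporter fluorescence above the matching control. Every activated enzyme cuts many reporters, so a bright tube may show nothing on a gel. Choosing by ladders or intercalating dye rewards amplification and leads you too hot.

3. Look for inhibition. Supply the nuclease with a fixed quantity of heat-inactivated amplicon under four conditions: no addition, primers, polymerase, and both. These components can suppress cleavage, and fixing the amplicon separates that effect from differences in yield.

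4. Titrate down whatever inhibits. A starting recipe uses roughly one third of the original primer concentration, with polymerase and other LAMP reagents diluted by about 30%. Retain 250 nM nuclease, 750 nM guide and 250 nM reporter so that detection capacity is preserved.

5. Rescan the cooler settings with the revised mix and standards down to a few copies per microlitre, since changing the mix can shift the optimum. Pick the temperature that repeatedly detects the least template in a fixed time while controls remain negative. Settle ties by brightness, and extend the range if the winner lies at its edge. Expect 46–48 °C and about 40 minutes.

6. Validate with fillet extracts, including haddock and Pacific cod, against qPCR. Lower temperatures may allow more mispriming.

These starting values rest on one enzyme pair and few targets, and settings below 46 °C are exploratory, so repeat the procedure for each primer set. Do not transfer them to thermophilic nucleases or assays with a separate detection step.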